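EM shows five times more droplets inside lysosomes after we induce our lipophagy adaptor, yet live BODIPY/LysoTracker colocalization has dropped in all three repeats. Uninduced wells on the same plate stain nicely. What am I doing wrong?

Probably nothing. The likeliest explanation is that lipid-laden lysosomes are less acidic and retain less LysoTracker, so droplets accumulate while colocalization falls.

1. Repeat with a pH-independent marker, such as LAMP1-mCherry or far-red dextran (overnight pulse, four hour chase, before induction). Droplets inside marked but LysoTracker-dim lysosomes support this. If so, score delivery by enclosure, since Keima would also undercount. Try weaker or shorter induction.
2. If LysoTracker stays bright, look for thin rims around droplets. Lipid excludes the dye, reducing pixel overlap, so count enclosed droplets in z-stacks instead.
3. If the EM droplets are tiny, BODIPY may miss them, so rely on EM counts.

More droplets inside lysosomes can also mean stalled digestion. Before claiming increased flux, measure triglyceride loss with and without Lalistat 2. These lysosomes may also export undigested lipid, so check surface LAMP1 on unpermeabilized cells and triglyceride in serum-free medium after six hours.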